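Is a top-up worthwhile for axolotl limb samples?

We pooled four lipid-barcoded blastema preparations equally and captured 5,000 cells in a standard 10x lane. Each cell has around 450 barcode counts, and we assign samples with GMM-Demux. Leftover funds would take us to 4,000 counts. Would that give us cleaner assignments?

It could make them worse. Beyond an optimal depth, GMM-Demux and HTODemux can increasingly mistake singlets for doublets. Roughly 100 counts usually suffice unless labelling is noisy, so try demux_tags or deMULTIplex2 first. Your loading predicts about 3% visible doublets: 0.8% per thousand cells, times five, times the three quarters of pairs that mix samples. Evidence is limited, so downsample and see whether calls rise past that with depth. After switching, watch for doublet shortfalls (hashSolo, loosened hashedDrops) and excess unassigned cells (default hashedDrops).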